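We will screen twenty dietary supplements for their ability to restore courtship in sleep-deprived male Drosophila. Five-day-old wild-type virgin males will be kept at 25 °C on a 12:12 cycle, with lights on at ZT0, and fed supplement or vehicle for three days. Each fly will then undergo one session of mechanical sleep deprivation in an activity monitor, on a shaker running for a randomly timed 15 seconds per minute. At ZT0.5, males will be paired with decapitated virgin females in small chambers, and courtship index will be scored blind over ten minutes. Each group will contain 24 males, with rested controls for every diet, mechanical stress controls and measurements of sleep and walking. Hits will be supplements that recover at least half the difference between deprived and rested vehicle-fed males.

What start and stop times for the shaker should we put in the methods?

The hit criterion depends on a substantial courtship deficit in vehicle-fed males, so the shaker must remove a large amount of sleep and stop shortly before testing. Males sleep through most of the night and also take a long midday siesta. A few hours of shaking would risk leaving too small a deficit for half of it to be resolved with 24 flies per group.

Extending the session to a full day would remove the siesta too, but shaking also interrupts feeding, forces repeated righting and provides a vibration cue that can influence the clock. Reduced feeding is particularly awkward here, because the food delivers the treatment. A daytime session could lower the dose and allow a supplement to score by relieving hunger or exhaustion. But would the night alone leave a deficit worth rescuing? Males would start it with their siesta intact, then be tested at the morning activity peak with a female right beside them. Both dawn and sexual arousal could override moderate sleepiness, so the monitors might show heavy sleep loss while courtship stays near normal. That would make every hit meaningless, which is a worse risk than a few extra hours of shaking.

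Starting at ZT8 takes away the late siesta and lengthens continuous waking, while leaving most of the day undisturbed. With food available throughout and two days of dosing already complete, the effect on intake should be modest, and the planned mechanical controls and walking records should reveal exhaustion or shifted activity. Stopping at lights on leaves little time for recovery sleep.

The methods should say that the shaker runs from ZT8 until ZT0 the next day, for 16 hours, with pairing at ZT0.5. That duration is a judgment, so one run with vehicle alone should confirm a large courtship deficit before the supplements are tested.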